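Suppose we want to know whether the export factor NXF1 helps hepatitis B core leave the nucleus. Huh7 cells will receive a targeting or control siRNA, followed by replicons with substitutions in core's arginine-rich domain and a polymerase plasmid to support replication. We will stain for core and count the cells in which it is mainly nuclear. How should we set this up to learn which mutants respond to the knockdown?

Keep the polymerase plasmid below one-fifth of the replicon's mass, and repeat both siRNA arms with empty vector in its place.

The reason follows from what is counted. The arginine-rich domain overlaps the polymerase gene, and most of these mutants need a helper to replicate. Yet in Huh7 cells that helper is reported to reduce nuclear core, more so in excess. Let N be the mainly nuclear fraction without helper, and d the drop on adding it. Then:

Measured effect = [N(knockdown) − N(control)] − [d(knockdown) − d(control)].

Nothing guarantees that the two drops cancel, so an identical, generous dose in both arms could distort the answer. The wells without helper give the first bracket directly.

Wild-type N cannot be taken as zero either, particularly early or at low expression. Measure it with the same doses, fixation time and antibody, score coded slides, and confirm comparable core levels by Western blot.

If helper lowers the nuclear fraction of wild type or a known nuclear mutant, reduce it. Pursue the mutants whose knockdown response also appears without helper.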